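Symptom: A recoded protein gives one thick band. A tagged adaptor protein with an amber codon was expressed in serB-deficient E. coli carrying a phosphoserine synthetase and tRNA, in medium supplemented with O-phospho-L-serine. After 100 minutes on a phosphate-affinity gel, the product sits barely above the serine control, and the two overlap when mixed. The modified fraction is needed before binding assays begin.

Likely cause: The run was too short to resolve phosphoserine from serine.

Before extending it, check which residue was supplied. Long Phos-tag runs are a concern for proteins carrying the CH2 phosphonate analog of phosphoserine, which can migrate far above both natural forms and become diffuse while those two are still separating. This culture received ordinary phosphoserine, so there is no analog band to protect. The natural forms are the very pair you need to distinguish, and the usual longer run is appropriate.

Remedy:

1. Treat an aliquot of the product with lambda phosphatase. Incubate a matching aliquot without enzyme.
2. Put both aliquots and the serine control into the same low-salt, EDTA-free sample buffer. Chelators strip the metal that Phos-tag needs.
3. Load them on a fresh Phos-tag gel, with an extra lane containing product mixed with serine control. Reduce the load if the earlier bands were overloaded.
4. Increase the running time until the mixed lane gives two distinct bands, keeping the faster one on the gel. If time alone is insufficient, adjust the Phos-tag and acrylamide concentrations.
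5. Stain for total protein. If you prefer to blot, wash the gel in transfer buffer containing EDTA and then in plain transfer buffer first.
6. Identify the phosphorylated band as the slower one that disappears with phosphatase treatment.
7. Subtract background from unsaturated signals in the untreated lane, and calculate shifted / (shifted + unshifted).

Verification: The two bands should normally collapse into one on ordinary SDS-PAGE. Use tandem mass spectrometry to confirm phosphoserine at the intended position. Any unshifted product may contain serine left by dephosphorylation or glutamine from amber readthrough, and gel position alone will not tell you which is present.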